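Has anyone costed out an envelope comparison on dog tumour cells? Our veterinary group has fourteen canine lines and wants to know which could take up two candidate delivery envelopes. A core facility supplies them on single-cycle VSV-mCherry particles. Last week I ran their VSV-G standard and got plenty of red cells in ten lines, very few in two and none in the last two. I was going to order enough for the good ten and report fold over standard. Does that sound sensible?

Order enough for fourteen. Your four poor performers may be bad only at letting VSV-G in, and a candidate that takes another route could work efficiently in them. You would never find out by leaving them in the freezer.

Since you have just two candidates, ask the facility for a second broadly active envelope that uses a different receptor. Run all four on every line at equal cell numbers, and include one susceptible reference line each time. Give each line replicate wells of envelope-free particles at the same dose, and draw its cutoff from those.

The key is how you read the plate. Reproducible red cells with any envelope, even a candidate, show that the line can express the shared core. Keep it, and treat its negatives as likely entry failures, provided those stocks worked elsewhere. If nothing works, write "unresolved". A block after entry gets likelier with each unrelated envelope that fails, but only a separate entry assay can place it.

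Before finalising, check dark wells again at roughly 72 hours for late signal. Redo saturated wells with tenfold less stock, diluting further as necessary. Where a single envelope works alone, see whether a blocking antibody or receptor knockdown removes the signal.

Fold over standard would reward lines for resisting VSV-G, turning a fivefold entry deficit into an apparent fivefold advantage. Handle each envelope by itself, including the standard. Convert the red fraction p to m = −ln(1 − p), compute T = (m − m_background)/v for stock volume v, and report log10(T_line/T_reference) from the same stock. List anything below the cutoff as an upper bound.

That formula is a proposed convention, and the underlying observations involve few resistant lines, using replicating VSV with rhabdovirus glycoproteins. The logic should carry over, but only your plates will show whether either candidate succeeds.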